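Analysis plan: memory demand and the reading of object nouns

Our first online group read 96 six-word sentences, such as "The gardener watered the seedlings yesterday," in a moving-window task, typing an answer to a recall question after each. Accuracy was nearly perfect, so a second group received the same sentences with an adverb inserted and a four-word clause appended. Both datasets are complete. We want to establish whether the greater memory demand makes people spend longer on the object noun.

The second group saw masks for eleven words, while the first saw masks for six. That alone could shorten times on the shared words by roughly a quarter, even as recall worsens. A direct comparison of nouns would therefore not isolate memory demand. Readers may allow less time per word when they see more coming, although this explanation is untested.

1. We will treat the existing comparison as exploratory. Any further manipulation of memory demand will have its own baseline of equal sentence length.

2. A follow-up will assign length randomly, within participants as well if feasible. Adding a display that conceals length will test the preview explanation.

3. Using shared words only, we will fit log(RT) ~ length * trial + (1 | participant) + (1 | item), with random slopes where supported. Trial will be standardized, with short coded −0.5 and long +0.5. The length coefficient b gives a percentage change of 100 × (exp(b) − 1). We will not residualize within participants, which would remove the group difference.

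4. We will refit without the formerly final word and the word following the inserted adverb. A surviving effect cannot be attributed just to lost wrap-up or a local response to the insertion.

5. We will model recall over trials with a logistic mixed model. Acceleration with improving accuracy will suggest learning, whereas acceleration with declining accuracy will suggest disengagement.

6. Trial counts, fillers and question proportions will be identical across conditions. Readers speed up most on words that are never queried, although this matters much less than length.

The expected size is provisional, since it rests on nonrandomized evidence from one language. It is not established for mixed-length lists or concealed-length displays, so the follow-up will estimate it afresh.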